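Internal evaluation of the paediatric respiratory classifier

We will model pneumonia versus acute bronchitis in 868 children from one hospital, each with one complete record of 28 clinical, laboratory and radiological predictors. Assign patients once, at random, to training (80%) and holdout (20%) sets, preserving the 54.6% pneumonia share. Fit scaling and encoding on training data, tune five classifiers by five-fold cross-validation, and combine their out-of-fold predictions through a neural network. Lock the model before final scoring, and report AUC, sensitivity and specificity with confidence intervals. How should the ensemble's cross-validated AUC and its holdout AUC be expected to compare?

The two AUCs should be close, usually within a few hundredths of each other. The cross-validated value may be slightly higher, but the holdout value could fall on either side of it.

Both estimate discrimination in the same population. Each child contributes one record, so no patient can appear in both sets, and scaling, encoding and tuning never use the holdout data. Training the neural network on out-of-fold predictions also keeps it from rewarding base classifiers that have memorised their training cases. Cross-validation retains a little optimism because the same folds guide model selection. This is partly offset by each fold's models learning from about 555 children, whereas the final ones can use all 694.

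A single split could, by chance, put easier or harder patients in the holdout set. However, allocation is random and stratified, so it favours neither direction, and the likely size of the effect can be estimated. The holdout will contain about 174 children, roughly 95 with pneumonia and 79 with bronchitis. For an AUC around 0.85 to 0.90, that gives a standard error of roughly 0.025 to 0.03, and a 95% interval of about ±0.05 to 0.06. Chance differences in patient mix are the sampling variation that this interval already describes. A systematic mismatch would require something like splitting by admission date or ward, which this design does not do.

Keep the single split and score the locked model once. Report the holdout AUC with its interval as the main estimate of performance at this hospital, alongside the cross-validated AUC and the sensitivity and specificity at the threshold fixed during training. A gap of 0.02 or 0.03 needs no special explanation.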